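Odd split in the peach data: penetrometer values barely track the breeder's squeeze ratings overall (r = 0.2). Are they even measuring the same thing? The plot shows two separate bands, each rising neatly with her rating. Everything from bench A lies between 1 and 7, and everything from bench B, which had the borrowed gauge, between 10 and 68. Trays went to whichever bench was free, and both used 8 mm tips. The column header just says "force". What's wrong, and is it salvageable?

Almost certainly bench A was recording kilograms-force and the borrowed gauge was recording newtons. One kgf is 9.81 N, so A's range of 1 to 7 becomes about 10 to 69 N, nearly identical to B's. The data should be fully salvageable. Both gauges track the breeder's ratings, as your two rising bands show, and pooling the different scales has buried the correlation.

Keep the original column, multiply the bench A values by 9.81 in a new one, and copy B's across unchanged. Both benches used 8 mm tips, so no area correction is needed. If any rows lack a bench label, you can assign them from the readings because the ranges don't overlap. Then replot, coloured by bench. The bands should merge, and the overall correlation should rise to about what you get within each bench. Since trays went to whichever bench was free, the medians and spreads should also be similar.

To confirm the units, look at the dial or display setting on each gauge, or ask the lender. You can also press each onto a kitchen scale until it shows 2 kg. A should read about 2 and B about 19.6.

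If a small offset remains, it probably comes from operator technique, such as push speed, depth or how much skin was removed, or from calibration. Including bench as a fixed effect will usually deal with that. If the slopes also differ, test about 20 peaches spanning soft to hard, using one gauge on each cheek, and use the paired readings to put them on one scale. Should the borrowed gauge be unavailable, standardising within bench will still let you rank the fruit.

Before the next session, rename the column "force_N" and add columns for gauge and operator. Recalculate any genotype means or selections made from the mixed values, since those will have favoured whatever went to bench B.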